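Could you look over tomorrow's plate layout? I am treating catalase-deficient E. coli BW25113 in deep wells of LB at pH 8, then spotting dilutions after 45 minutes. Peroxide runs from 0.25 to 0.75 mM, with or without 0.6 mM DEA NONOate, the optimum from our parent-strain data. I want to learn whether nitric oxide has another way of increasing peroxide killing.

Add rows with 0.06 and 0.15 mM donor, giving priority to 0.06 mM with 0.5 mM H2O2. Your parent strain favors 0.6 mM mainly because inhibiting catalase takes that much. The other route, respiratory blockade leading to Fenton damage, saturates near 0.03 mM. In the mutant, surplus NO protects against peroxide and can conceal this route, so your present layout risks a false negative. Include donor-only wells at every dose, and score sensitization wherever the combined surviving fraction falls below the product of the two individual fractions.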